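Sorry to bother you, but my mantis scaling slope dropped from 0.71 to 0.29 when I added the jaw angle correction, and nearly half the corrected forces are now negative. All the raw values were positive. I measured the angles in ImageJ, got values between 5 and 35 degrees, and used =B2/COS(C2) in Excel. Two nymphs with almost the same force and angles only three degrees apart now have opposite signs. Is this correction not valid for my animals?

The problem is almost certainly units: Excel's COS expects radians, and ImageJ gives degrees. A difference of three is read as nearly half a turn, which explains your two nymphs' opposite signs.

1. Change the formula to =B2/COS(RADIANS(C2)) and fill down.
2. Check that every corrected force is positive and exceeds its raw value, by about 0.4% at 5 degrees and 22% at 35.
3. Refit with all the animals, since taking logs may have dropped the negative rows.

The slope should return to around 0.71, shifting a little if angle varies with size. The correction itself is fine, provided your sensor reads along one axis and you measured the angle between that axis and the bite direction.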